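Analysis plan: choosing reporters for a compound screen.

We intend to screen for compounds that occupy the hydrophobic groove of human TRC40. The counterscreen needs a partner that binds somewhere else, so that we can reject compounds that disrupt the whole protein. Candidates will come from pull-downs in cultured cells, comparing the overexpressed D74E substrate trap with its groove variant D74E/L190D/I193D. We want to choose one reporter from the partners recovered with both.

These data arise when a bait carries its partners through capture and washing, so each signal reflects binding to that particular version of the groove. Aspartates reduce recovery of most TRC40 clients, but golgin-84 is retained, and CASP and giantin are enriched. Golgin-84, perhaps held by attraction between its transmembrane histidine and the aspartates, binds much less when the same positions carry lysines. CASP binds well to both variants. Choosing from the aspartate comparison alone could therefore give us a groove-sensitive reporter and lead us to reject the very compounds we want.

1. We will list every partner that survives the aspartates, regardless of its sequence or whether it has a transmembrane histidine.

2. We will make D74E/L190K/I193K. This construct matters most, since it tests the same two positions with the opposite charge.

3. We will express empty vector, D74E, the aspartate variant and the lysine variant in parallel, and perform all four pull-downs from cytosol without detergent or crosslinker.

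4. We will blot the eluates side by side for each candidate, for bait and for Stx5. Stx5 should fall with the aspartates, and if it does not, we will troubleshoot the run before interpreting it.

5. We will use the empty-vector lane to establish background. For each bait, we will divide the background-corrected partner signal by the bait signal, then express that value relative to D74E.

6. We will classify a partner that drops with either variant as groove-sensitive and exclude it as a counterscreen reporter. A partner that never exceeds background will also be excluded.

7. We will shortlist partners retained above background with both variants. Their behavior points toward a second site without locating one, so we will use them to flag compounds for follow-up, rather than for automatic rejection.

Golgin-84 will be excluded, and CASP will enter the four-way comparison as our first candidate.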